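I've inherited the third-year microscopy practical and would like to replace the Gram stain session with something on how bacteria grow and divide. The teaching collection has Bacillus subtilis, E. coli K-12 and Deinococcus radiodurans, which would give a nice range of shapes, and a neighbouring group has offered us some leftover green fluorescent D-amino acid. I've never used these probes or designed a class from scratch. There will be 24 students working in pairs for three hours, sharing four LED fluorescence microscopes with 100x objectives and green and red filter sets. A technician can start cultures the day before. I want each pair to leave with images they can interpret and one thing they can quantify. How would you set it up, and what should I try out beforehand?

I'd have each pair compare short and long labelling in Bacillus, the most dependable of the three, and quantify the percentage of cells with a midcell band. Provide the others prelabelled, with E. coli fixed and Deinococcus live.

1. Have the technician start overnights, then arrange morning dilutions to reach OD600 0.3 for class. Grow Bacillus and E. coli in LB at 37 °C, and the slower Deinococcus in TGY at 30 °C.
2. In the first hour, pairs label 100 µL samples with 250 to 500 µM probe for 3 and 30 minutes at 37 °C. In Bacillus, short pulses highlight septa, while long ones outline whole cells.
3. They fix in cold 70% ethanol for 10 minutes so queuing won't matter, wash three times in PBS, and mount on premade 1% agarose pads.
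4. Run three 25-minute microscope slots, leaving the remaining time to score 100 short-pulse cells in Fiji and pool results.

Beforehand, ask which probe it is and how much there is. You'll need about 3 mL of labelling mix, plus rehearsal supplies. Larger green probes cross the E. coli outer membrane poorly, so drop that species if it's faint.

If it's BADA, expect Deinococcus to show green outlines with dark septa, even though those septa grow. Reveal them in the red channel by adding 15 µM Nile Red halfway through a 30-minute pulse, then wash. Skip the ethanol, which spoils membrane staining. Other probes may differ, so compare both channels beforehand.

Rehearse everything on the teaching microscopes with an unlabelled control, finding the lowest concentration that gives clear Bacillus bands. Keep those images and some fixed cells for pairs whose labelling fails.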